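Dear colleague,

Precipitating vesicles from culture medium is supposed to let us catalogue their RNA. If the cells are infected, though, virus comes down as well and pads the catalogue. The viral contribution has to be cleared selectively, with a check that the vesicles have survived.

Spinning permeabilised cells is supposed to isolate free cytosolic protein. But little transport vesicles linger in the supernatant, and their contents are scored as free until ultracentrifugation removes them. Each fraction holds more than its name admits.

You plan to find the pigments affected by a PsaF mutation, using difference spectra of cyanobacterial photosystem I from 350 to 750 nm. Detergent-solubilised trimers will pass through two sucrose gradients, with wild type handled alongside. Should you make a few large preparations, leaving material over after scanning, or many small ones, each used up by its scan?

Your assignments depend on what purifies together, and a companion that follows the target every time inflates its contents however often you measure. Your counterpart of the virus and the lingering vesicles is loose carotenoid. Two gradients can leave the strains with different amounts, so many small preparations might only sharpen a spurious gain or loss at 350–520 nm.

Make the large ones, because you need the leftovers for a further separation. Once you have scanned both bands, dilute them twofold without sucrose and load fresh 10–30% gradients containing 0.05% dodecyl maltoside. Spin them together for 12 hours at 240,000 × g and scan the trimers again. Lay the new difference spectrum over the old, checking that the red chlorophyll signal is unchanged. Then assign to integral pigments only the features that have lasted and are larger than the scatter among your wild types.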